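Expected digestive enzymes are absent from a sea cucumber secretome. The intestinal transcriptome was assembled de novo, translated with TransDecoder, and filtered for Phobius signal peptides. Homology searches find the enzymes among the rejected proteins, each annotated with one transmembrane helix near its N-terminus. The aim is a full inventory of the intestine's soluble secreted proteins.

The likely cause is a start predicted too far upstream, which buries the signal peptide and leads Phobius to score it as a helix. Before rejecting any protein with this pattern, locate the closest methionine on the helix's N-terminal side, remove all preceding residues, and rerun Phobius. Restore and flag the protein only if it gains a signal peptide and has no remaining helix. Without such a methionine, record it as unresolved. Real anchors can also pass, at an unknown rate, so verify that homologs begin near the revised start.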